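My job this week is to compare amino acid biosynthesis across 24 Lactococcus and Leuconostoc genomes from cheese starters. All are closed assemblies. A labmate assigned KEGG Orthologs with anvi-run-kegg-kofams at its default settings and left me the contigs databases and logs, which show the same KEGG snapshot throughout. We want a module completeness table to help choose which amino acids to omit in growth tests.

Can I use these calls as they stand? Completeness becomes inflated when an annotator accepts any match to KOfam profiles that have no bit score threshold, as MicrobeAnnotator v2.05 does. Lists made that way need the affected orthologs removed or rescored first.

These lists came from anvi'o with its defaults, which skip those profiles. The unsupported calls never entered the databases, so I have nothing to remove. Anvi'o also already recovers hits that fall somewhat below an existing threshold when a protein's qualifying matches all name one ortholog.

I will therefore run anvi-estimate-metabolism on the 24 databases, using the same KEGG snapshot, and request matrix output. From that matrix I will pull the amino acid biosynthesis modules and group the strains by genus. Where strains differ, I will look at which steps are missing, as I would before planning any defined medium. Amino acids whose pathways are complete in some strains and broken in others will be the most informative ones to omit. The software version and snapshot go in the table legend.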